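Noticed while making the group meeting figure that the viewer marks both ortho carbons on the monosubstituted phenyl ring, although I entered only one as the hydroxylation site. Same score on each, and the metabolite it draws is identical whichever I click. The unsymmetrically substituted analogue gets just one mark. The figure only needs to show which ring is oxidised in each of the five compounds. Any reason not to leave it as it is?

No, leave it as it is. The two ortho carbons of a monosubstituted phenyl ring are equivalent by symmetry, so hydroxylation at either gives the same compound. The viewer is showing both equivalent positions for the one site you entered, which explains the identical scores and metabolite. In the unsymmetrically substituted analogue, those positions are no longer equivalent, so only the one you chose is marked.

Both marks sit on the correct ring, so the figure already shows what you need. The only likely misreading is that two marks mean dihydroxylation, or more oxidation than in the analogue with one. A short caption covers that: "Marks indicate the site of hydroxylation; symmetry-equivalent positions are both shown."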